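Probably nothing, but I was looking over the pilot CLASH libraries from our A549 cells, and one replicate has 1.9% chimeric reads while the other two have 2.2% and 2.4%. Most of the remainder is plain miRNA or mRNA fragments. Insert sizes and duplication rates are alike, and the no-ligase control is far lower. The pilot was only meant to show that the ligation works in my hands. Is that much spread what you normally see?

Yes, that spread is normal. Chimeras typically make up a few percent or less of a CLASH library, and small differences in digestion, ligation or size selection easily give 1.9% to 2.4%. With similar insert sizes and duplication rates, and a much lower no-ligase control, your pilot shows that the ligation works.

Keep all three replicates and go ahead with the same protocol. When planning depth, allow for about one million chimeric reads per 50 million sequenced, before deduplication.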